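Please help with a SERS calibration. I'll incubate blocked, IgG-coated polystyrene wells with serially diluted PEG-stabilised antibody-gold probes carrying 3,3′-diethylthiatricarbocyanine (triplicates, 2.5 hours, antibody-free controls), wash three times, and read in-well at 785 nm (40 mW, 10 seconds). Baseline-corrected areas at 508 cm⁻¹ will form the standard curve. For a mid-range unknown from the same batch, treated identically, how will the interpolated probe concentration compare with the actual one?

Reading in-well means the laser also samples polystyrene, which has a strong Raman spectrum of its own. To distort your calibration, though, it would need to contribute appreciably within your integration window. Its prominent bands lie near 620, 795, 1001, 1031 and 1602 cm⁻¹, so the nearest is over 100 cm⁻¹ from your 508 cm⁻¹ band and is easily resolved. The reporter is also near resonance at 785 nm and surface-enhanced, giving a strong signal. Baseline correction removes the smooth background, and any small remaining plate contribution is shared by the standards and the unknown.

The interpolated concentration should therefore match the actual probe concentration, within the scatter of your replicates and fit. Only a fraction of the added probe stays bound after washing, but the curve already accounts for that because the batch, incubation and washes are the same. Keep the focus and integration limits fixed, fit the mean areas against added concentration, using a saturating curve if the top standards flatten, and read off your mid-range unknown directly.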